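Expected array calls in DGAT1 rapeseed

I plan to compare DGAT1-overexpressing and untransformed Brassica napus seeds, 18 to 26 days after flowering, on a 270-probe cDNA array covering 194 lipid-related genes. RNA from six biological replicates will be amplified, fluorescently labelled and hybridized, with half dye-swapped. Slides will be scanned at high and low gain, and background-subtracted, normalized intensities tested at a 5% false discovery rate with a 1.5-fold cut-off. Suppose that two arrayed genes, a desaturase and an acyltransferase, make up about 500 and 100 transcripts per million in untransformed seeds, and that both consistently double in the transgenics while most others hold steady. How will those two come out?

My first question is whether these probes will give enough signal, since a spot lost in background would look unchanged whatever the gene did. At 500 and 100 transcripts per million, the genes make up one in 2,000 and one in 10,000 messages. As a rough estimate, long cDNA probes lose sensitivity at around one in 100,000, so even the weaker gene has about a tenfold margin. Storage protein transcripts dominate maturing seeds, but these abundances already allow for that. Dropout could hide rare transcripts, though it is unlikely for these two.

Next I wonder what the handling does to the ratios. Oil, phenolics and polysaccharides carried over from seeds can hinder labelling or raise background, but ordinary RNA cleanup deals with them. Amplification shortens targets and favours some sequences, largely equally in both genotypes. The dyes differ in incorporation and Cy5 fades in ozone, which the swaps and normalization should balance. The low-gain scan rescues bright spots from saturation, and normalization has a sound baseline because most genes hold steady.

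That leaves the slide and its probes, which can bind more than their intended targets. Rapeseed has closely related gene copies that long probes cannot separate, so an unchanged relative could dilute the response. To pull a doubling down to 1.5-fold, the unchanging signal left after background subtraction would have to equal the gene's own baseline signal. That is possible if only one copy responds, but nothing here suggests it, and modest compression is more likely.

I therefore expect both genes to be called significantly upregulated, at roughly 1.7- to 2-fold, with six replicates enough for such a consistent change to pass the 5% false discovery rate. The acyltransferase will be dimmer and somewhat noisier than the desaturase, but it should also clear the 1.5-fold cut-off.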